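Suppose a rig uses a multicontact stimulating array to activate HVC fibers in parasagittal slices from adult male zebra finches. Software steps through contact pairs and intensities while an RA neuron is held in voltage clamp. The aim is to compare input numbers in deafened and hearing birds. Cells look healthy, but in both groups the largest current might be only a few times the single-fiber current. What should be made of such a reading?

Reporting that these neurons have only a few HVC inputs would confuse the inputs you can stimulate with all those the cell receives. Even a full sweep of the array gives a lower bound. Straight parasagittal slices may yield smaller maximal currents than slices tilted by 26°, though how much tilting helps is not established.

**Confirm the plateau.** Raising the stimulus more than threefold should produce no further current.

**Compare the cuts.** Use a few hearing males of identical age. Halve each brain at the midline, slice one half straight, and slice the other with its dorsal surface glued to a 26° ramp. Alternate hemispheres and slicing order. Run the same array sweep on both, and obtain maximal and single-fiber currents from several neurons per slice, because one or two cells can easily mislead.

**Act on the result.** If tilted slices consistently have higher maxima with comparable single-fiber currents, they recruit more inputs, so collect both deafened and hearing groups that way. If they do not, check which way the ramp faced and repeat if it was reversed. If it was correct, keep straight slices for both groups.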